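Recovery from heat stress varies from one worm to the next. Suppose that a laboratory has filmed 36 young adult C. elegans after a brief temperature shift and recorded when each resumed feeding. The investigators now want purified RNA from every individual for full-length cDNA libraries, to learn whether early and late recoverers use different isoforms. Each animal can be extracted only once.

The decisive choice is to mill each worm without digesting it first. Standard single-worm lysis uses warm detergent and proteinase K, which probably gives nucleases time to work. Even as a preliminary to milling, it can cut an RNA integrity score by roughly half while adding nothing to yield. The resulting truncated cDNAs can be mistaken for biological variation.

A reasonable starting recipe uses one tube per animal, holding a 5 mm RNase-free steel bead and 350 µL RLT with 1% beta-mercaptoethanol. Add the washed worm in minimal liquid and confirm its arrival. Shake immediately in a TissueLyser at 20–30 Hz for 2 minutes in each rack orientation. Centrifuge at full speed for 3 minutes, combine the supernatant with one volume of 70% ethanol, and purify by RNeasy, eluting in the smallest allowed volume.

Near-perfect integrity has not been shown for lone worms, whose RNA is too scarce for routine testing. Check yield and electrophoretic quality beforehand on triplicate 30-worm pools, carry a control pool through the experiment, and examine every library for short cDNA and 3′-skewed coverage.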